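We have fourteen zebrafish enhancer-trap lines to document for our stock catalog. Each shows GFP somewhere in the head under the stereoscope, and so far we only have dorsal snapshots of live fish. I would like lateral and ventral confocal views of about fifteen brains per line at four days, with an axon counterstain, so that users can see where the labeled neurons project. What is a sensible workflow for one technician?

Views like those come from brains that have been freed of the eyes, jaw and gills, stained whole, and turned under a coverslip. Usually someone dissects each one from a paraformaldehyde-fixed larva, which for your 210 specimens means around seventeen hours. You can instead release a whole line's brains at once, provided you fix in trichloroacetic acid (TCA) from the outset. It precipitates protein without cross-linking, which is probably why collagenase can then loosen the body so readily.

1. Prepare PBST, which here is PBS containing 1% Triton X-100, and label one tube per line.
2. Anesthetize the larvae and leave them in 2% TCA in PBST overnight at 4°C.
3. Give them several changes of PBST.
4. Add 1 mg/mL collagenase in PBS and rock for 10–20 minutes. At the first sign of disintegration, or at 20 minutes, wash several times with PBST.
5. Tip them into a dish of PBST and swirl gently. Gather the brains from among the loose eyes and debris. Many will trail a spinal cord.
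6. Block for an hour in PBST with 5% normal goat serum and 2% BSA. Skip methanol and proteinase K.
7. Apply anti-GFP and anti-acetylated tubulin, each at 1:1,000, overnight at 4°C. Wash, and give secondaries at 1:500 another night at 4°C.
8. Rinse and mount in PBS in a well cut from stacked electrical tape, just deep enough that nudging the coverslip rolls the brain.

Include the anti-GFP even for bright lines, because you cannot rely on native fluorescence after TCA. Take any bright-field catalog pictures separately, as that detail becomes blurred.

Yield is unmeasured and the ideal collagenase conditions are unknown. Rehearse with one line at room temperature for 10, 15 and 20 minutes, and choose the time giving the most whole brains with unbroken tracts.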